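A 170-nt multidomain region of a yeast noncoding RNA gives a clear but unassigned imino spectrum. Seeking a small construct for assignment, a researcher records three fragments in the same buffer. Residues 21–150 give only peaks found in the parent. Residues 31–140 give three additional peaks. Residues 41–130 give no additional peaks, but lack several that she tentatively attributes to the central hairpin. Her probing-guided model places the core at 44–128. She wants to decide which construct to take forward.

**1. Should she settle for 21–150?**

Not yet. Native folding can return at shorter lengths. The additional peaks in 31–140 may come from a severed strand finding a new partner, and further trimming could remove it. She should recombine primers to make asymmetric fragments in 10-nt steps, including 31–130 and 41–140.

**2. Suppose 41–140 restores the missing peaks but also shows new ones. What comes next?**

It and 41–130 fail in opposite ways, so a native construct may lie between them. She should fix the 5′ end and test 41–131, 41–132 and every endpoint through 139, then try shortening the 5′ side. Even two-nucleotide steps could skip the answer. The modelled boundary cannot replace this scan, because an apparently unpaired terminal residue may stabilise a distant hairpin.

**3. How should she choose, and how sure can she be?**

She should take the shortest fragment with all core peaks and no new ones, overlay its imino NOESY on the parent's, and test activity if possible. Agreement does not prove identical tertiary structure. Evidence for single-nucleotide sensitivity is sparse, so her scan may reveal a more forgiving boundary.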